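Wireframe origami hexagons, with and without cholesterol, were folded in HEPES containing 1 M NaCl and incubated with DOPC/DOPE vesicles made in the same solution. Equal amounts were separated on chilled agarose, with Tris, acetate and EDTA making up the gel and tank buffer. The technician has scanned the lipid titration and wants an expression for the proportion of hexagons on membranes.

Free-band brightness is proportional to the number of unbound hexagons. Its value without lipid, I₀, represents them all, so a lane with brightness I has an unbound share of I/I₀ and a bound share of 1 − I/I₀.

That share can overstate anchoring when magnesium in the sample or gel links DNA to lipids. These hexagons were folded in sodium and never encountered magnesium, so the standard calculation stands. Because reports on such assays are mixed, confirm as usual that the cholesterol-free band is unchanged at the highest lipid level.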